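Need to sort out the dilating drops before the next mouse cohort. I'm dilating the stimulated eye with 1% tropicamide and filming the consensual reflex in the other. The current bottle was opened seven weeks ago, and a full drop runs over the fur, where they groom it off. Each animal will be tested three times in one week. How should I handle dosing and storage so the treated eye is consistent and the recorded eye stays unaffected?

Start with a fresh bottle and pipette about 2 microlitres onto the cornea. A dropper delivers roughly 30 to 50 microlitres, far more than a mouse eye holds, and the excess can reach the other eye through grooming or systemic absorption. Use a sterile tip without touching the eye, hold the mouse for 30 to 60 seconds, and blot any overflow. If it still spills, go down to 1 microlitre. Keep the animal apart from cage mates until testing is over.

The usual limit for an opened, preserved bottle is 28 days, so yours is due for replacement. Date the new one and keep it capped, away from light and at the label temperature, as storage varies by brand. Dispense a little into a sterile tube each day so that tips never enter the stock. Single-use units are a good alternative for occasional testing, but stick to one formulation throughout.

Dose the same eye and record at a fixed interval, about 15 minutes later, at the same time of day. If the mice are dark adapted, dose under dim red light. Monday, Wednesday and Friday testing allows ample washout, since tropicamide wears off within hours. Before each run, confirm under infrared that the treated pupil is fully dilated and the cornea is clear. If a dose misses, rescheduling is more consistent than topping up.

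Before the cohort, compare tropicamide with saline on separate days in three or four mice. Measure the untreated eye's resting diameter and its response to light shone directly into it, shielding the treated eye. The consensual response alone is a poor check, because dilation lets more stimulus light in. A larger resting pupil or weaker constriction suggests drug transfer, in which case try 1 microlitre of 0.5% and confirm that dilation still lasts through the recording.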